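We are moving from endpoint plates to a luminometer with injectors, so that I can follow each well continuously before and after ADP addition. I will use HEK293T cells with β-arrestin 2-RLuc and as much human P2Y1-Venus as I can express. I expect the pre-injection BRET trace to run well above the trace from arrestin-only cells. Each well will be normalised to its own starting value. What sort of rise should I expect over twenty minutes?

An elevated starting trace arises when abundant P2Y1 has already recruited arrestin, so expect little or no rise after ADP. Normalising each well cannot restore that hidden response. Hold arrestin plasmid steady and try the planned receptor amount, a tenth and a hundredth, keeping your arrestin-only control. Inject vehicle, 10 µM ADP or 10 µM of the inverse agonist MRS2179, and compare at 15 minutes. MRS2179 should lower the high trace, while ADP should lift a lower-expression trace. Record your agonist kinetics wherever that rise is clearest and reproducible.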